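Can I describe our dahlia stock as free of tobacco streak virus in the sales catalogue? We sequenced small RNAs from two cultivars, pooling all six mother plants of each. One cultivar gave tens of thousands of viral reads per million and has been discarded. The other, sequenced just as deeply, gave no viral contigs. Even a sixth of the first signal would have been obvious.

Your "sixth of the signal" comes from different plants, so it cannot set a detection limit here. Viral small RNA yield depends on host silencing as well as virus abundance, and six infected dahlias could produce a library that looks negative.

Test the remaining pool by RT-PCR, using primers checked against your assembly and both positive and negative controls. If it amplifies, sequence the product and test each mother plant to count infections. Meanwhile, you can claim only "not detected by small RNA sequencing; number infected undetermined."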